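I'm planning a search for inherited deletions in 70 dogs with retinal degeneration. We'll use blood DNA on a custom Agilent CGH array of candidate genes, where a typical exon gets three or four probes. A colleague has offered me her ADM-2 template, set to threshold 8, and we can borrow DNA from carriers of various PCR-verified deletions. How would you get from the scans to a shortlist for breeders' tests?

Change the threshold to 6 and turn Fuzzy Zero off before calling anything. The score rewards length, so at 8 a real one-exon deletion can disappear while a broad, weak artifact remains. On one custom human design, the stricter setting loses something like half the true calls, counting unvalidated database matches. Treat that as a risk to check in dogs.

Next, keep calls with two or more probes and an absolute mean log2 ratio over 0.3. At least a third of the probes, or two in a three-probe call, should be under −0.8 for a deletion or over +0.5 for a gain. Have two people read every profile, including whatever the software rejected or left uncalled.

Borrow about ten verified deletions spanning two to five probes, discovered without relying on threshold 8. Call ordinary-quality arrays of them at both thresholds, filtered and unfiltered. If the filter drops any, use it only to order your review. Stay at 6 unless 8 recovers everything 6 does, and confirm each shortlisted deletion by qPCR.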